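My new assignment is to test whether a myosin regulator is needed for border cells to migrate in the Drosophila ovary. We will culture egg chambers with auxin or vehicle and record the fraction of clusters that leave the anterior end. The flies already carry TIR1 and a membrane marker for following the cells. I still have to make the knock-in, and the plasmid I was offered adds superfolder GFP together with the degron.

What I need most is a vehicle group that migrates normally. GFP might weaken the regulator enough to stall clusters beforehand, erasing the auxin difference even in healthy-looking flies with efficient depletion. The membrane marker covers my imaging, so I will use only a linker, a minimal degron and HA. That means identifying founders by PCR and checking depletion through the epitope. Since a short tag is no guarantee, I will compare tagged and parental chambers under both treatments in three independent preparations, looking for equal baselines and no parental response.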